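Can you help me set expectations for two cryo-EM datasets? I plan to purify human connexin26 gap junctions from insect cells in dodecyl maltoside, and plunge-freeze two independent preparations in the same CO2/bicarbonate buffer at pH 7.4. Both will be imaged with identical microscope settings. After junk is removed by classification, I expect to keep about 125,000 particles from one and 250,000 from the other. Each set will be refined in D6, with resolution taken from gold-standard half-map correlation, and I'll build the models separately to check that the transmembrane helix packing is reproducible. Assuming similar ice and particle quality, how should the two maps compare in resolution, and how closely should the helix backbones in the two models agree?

Following the protein through, both preparations undergo the same extraction, lose similar lipids to detergent and meet the same buffer. CO2 can escape during grid preparation, so keep the handling times alike. Small differences there would mainly affect the mobile N-termini and cytoplasmic regions, and are unlikely to repack the transmembrane bundle. Classification then removes junk, leaving roughly 1.5 million and 3 million subunit images after symmetry is applied.

That averaging is where real information could be left behind, because D6 blends any differences between subunits. To undermine your comparison, however, substantial parts of the transmembrane helices would have to depart from symmetry. Two docked hexamers of the same protein naturally have D6 symmetry, and the core is tightly packed, so asymmetry should lie mostly in flexible regions. Your result will describe the reproducibility of average packing, which is what you want.

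At the resolution step, doubling the particles improves signal-to-noise in amplitude by about 1.4-fold, but signal falls steeply at high resolution, so the gain is modest. The value of 1/d² rises by about 2 ln 2 divided by the B-factor. With an assumed B-factor of 100 Å², 3.0 Å becomes roughly 2.8 Å, and 2.2 Å becomes roughly 2.1 Å.

Expect the larger dataset to be slightly better, by roughly 0.1 to 0.2 Å, with somewhat clearer side chains. Provided both reach about 3 Å or better, the transmembrane backbones should superimpose to roughly 0.2 to 0.5 Å Cα RMSD, with essentially identical packing and larger differences confined to loops and termini.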